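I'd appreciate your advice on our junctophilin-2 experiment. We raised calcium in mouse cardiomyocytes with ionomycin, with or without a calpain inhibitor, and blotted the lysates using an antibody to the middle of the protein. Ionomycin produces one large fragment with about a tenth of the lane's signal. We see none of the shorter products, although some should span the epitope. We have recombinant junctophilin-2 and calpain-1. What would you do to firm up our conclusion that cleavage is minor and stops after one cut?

I would put a stained gel beside your blot, because both claims depend on how well this antibody sees each product. A mid-region antibody can detect large junctophilin-2 forms well and shorter ones poorly, even with the epitope intact. No fold difference is established, so you need your own measurement.

Digest the recombinant protein with 0.01, 0.1, 1 and 10 U/ml calpain. Split each reaction between Coomassie staining and blotting, and include an N-terminal antibody, whose preference may be the reverse. Identify the products by mass spectrometry, since their apparent sizes can mislead. Look especially for epitope-bearing pieces that stain well but hardly blot.

From linear dilutions, take stain intensity over calculated mass as approximate molar amount, and blot signal over that amount as the response, r. Recalculate your cell intensities, I, as 100 × (I/r)/Σ(I/r), which covers only the forms you track.

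Finally, dilute the digest into already denatured cardiomyocyte lysate to check those responses and each product's detection limit. If meaningful amounts of the short pieces go unseen, switch antibody or use targeted mass spectrometry before claiming a single cut.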